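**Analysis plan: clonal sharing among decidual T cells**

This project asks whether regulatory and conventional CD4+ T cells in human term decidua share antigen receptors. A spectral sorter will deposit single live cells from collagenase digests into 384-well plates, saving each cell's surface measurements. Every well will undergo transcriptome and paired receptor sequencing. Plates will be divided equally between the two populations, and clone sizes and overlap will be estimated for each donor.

**Cell selection.** Sequencing cannot recover a clone that never reaches a well. Treg plates will receive CD25-high CD26-low cells, because the customary CD127-low requirement omits part of the decidual Treg population. Conventional plates will receive CD25-low/intermediate cells, separated from the Treg region by an unsorted margin. PD-1-high cells will remain eligible, as those lacking FOXP3 appear to be expanded conventional effectors and their removal could understate clonality. CD127, PD-1 and TIGIT will be saved as index data only. Any blood controls will be gated on CD25 and CD127.

**Validation.** Findings elsewhere are mixed, so plating will follow a local check in several donors. Spare digest will receive the surface panel, followed by fixation and FOXP3/Helios staining. For the CD26 and CD127 strategies, we will calculate purity (gated double-positive cells over all gated cells) and recovery (gated double-positive cells over all double-positive CD4+ cells). Both values will guide the boundaries.

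**Interpretation.** The sort only enriches for Tregs, so we will check each cell's transcriptome before calling a clone shared. We will not infer suppressive function from these data.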